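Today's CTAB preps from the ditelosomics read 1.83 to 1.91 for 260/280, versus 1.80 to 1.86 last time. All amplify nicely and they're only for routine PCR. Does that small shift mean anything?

No, that shift means nothing for routine PCR. Both batches are in the normal range for good CTAB DNA, the ranges overlap, and a few hundredths can come from the blank, the pH of the buffer or the concentration of the sample. A little more RNA would also nudge the ratio up, but wouldn't matter here.

Since they all amplify nicely, use them as they are, with no extra cleanup or RNase treatment. Keep a working dilution in the fridge and the stocks at minus 20, and carry on with your usual PCR.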